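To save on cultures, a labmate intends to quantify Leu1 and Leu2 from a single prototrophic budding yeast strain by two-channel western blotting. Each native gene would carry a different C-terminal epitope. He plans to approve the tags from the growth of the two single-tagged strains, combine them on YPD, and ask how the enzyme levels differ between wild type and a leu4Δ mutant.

Keep the tags in separate strains, since measuring abundance does not require them to share a cell. Approving each alone would not validate the combination. In the arginine pathway of at least one yeast background, Arg2 and Arg5,6 each tolerate a C-terminal tag, but cells bearing both cannot do without arginine, and the troublesome pair differs with genotype. That gives him grounds to check the leucine enzymes, without predicting that they will fail. YPD would mask a leucine requirement.

If he still wants a combined strain, he should verify two independent isolates in wild type and two in leu4Δ. Each set needs untagged and both single-tagged controls of its own genotype. After washing, he should dilute tenfold from OD600 0.5 and spot 3 μL on minimal plates with and without leucine. Weaker growth of either isolate on the leucine-free plate puts the pair on hold, while a match by both lets him continue.

As he is making the single-tagged strains anyway, I recommend blotting those and accepting the extra flasks.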